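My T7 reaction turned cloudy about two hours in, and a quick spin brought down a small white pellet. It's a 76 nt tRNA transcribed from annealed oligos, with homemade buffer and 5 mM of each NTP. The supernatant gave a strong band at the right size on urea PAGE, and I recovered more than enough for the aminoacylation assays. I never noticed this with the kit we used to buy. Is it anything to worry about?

No, that's almost certainly magnesium pyrophosphate, and it usually means the reaction went well. Each nucleotide added releases pyrophosphate, which precipitates with magnesium once enough builds up. Many kits include inorganic pyrophosphatase, which is probably why you never saw it before.

You can keep spinning it out and purifying the supernatant as you did. Alternatively, add EDTA to about 50 mM at the end, after any DNase step, to dissolve it and release any trapped RNA. Your usual purification should remove the EDTA before you refold the tRNA with magnesium.

If you ever want more yield, add inorganic pyrophosphatase at about 1 to 5 U/mL from the start, which prevents the cloudiness and keeps magnesium available to the polymerase. With a strong band and enough for your assays, there's no need to change anything.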